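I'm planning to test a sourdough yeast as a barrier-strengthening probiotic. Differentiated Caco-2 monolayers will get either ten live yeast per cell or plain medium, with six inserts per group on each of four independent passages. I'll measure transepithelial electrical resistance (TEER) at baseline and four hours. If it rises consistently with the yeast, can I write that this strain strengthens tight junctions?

Most reviewers would first ask about replication, but your four independent passages cover that. My concern is that you compare an agent only with nothing. Whatever any similar burden would do is then attributed to your candidate, and repetition simply reproduces the mistake. Fly researchers meet this when an overexpressed protein shifts activity between day and night. Unrelated proteins made in the same clock cells can shift it too, possibly through the strain of producing them.

Your burden is a population of living cells on the monolayer. Harmless and pathogenic yeasts alike tend to push Caco-2 TEER upward for about six hours, perhaps because they add resistance as they settle and multiply. This can happen while junctions are opening, so you could end up recommending a strain that does nothing, or does harm.

From that rise alone, you could write only that resistance increased and the state of the junctions is undetermined. Make tracer flux your main measurement. Put 1 mg/mL Lucifer Yellow in the apical chamber with the yeast, and read basal fluorescence initially and every hour for at least seven hours. Include a lower dose and an ordinary harmless yeast. Divide each treated fluorescence increase by the medium control's: a ratio reliably below one supports tightening. Save TEER for screening inserts beforehand and testing sterile-filtered supernatant.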